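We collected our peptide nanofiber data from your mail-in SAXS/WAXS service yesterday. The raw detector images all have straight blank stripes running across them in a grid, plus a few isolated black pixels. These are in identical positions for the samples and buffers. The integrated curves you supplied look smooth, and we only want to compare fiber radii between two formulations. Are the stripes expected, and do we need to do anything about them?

Yes, the stripes are expected, and you don't need to do anything about them. The detector is built from separate rectangular modules, and the gaps between them record no X-rays. The isolated black pixels are dead or unreliable ones that have been flagged. Both belong to the detector, which is why they appear in identical positions for samples and buffers.

These regions are masked during integration, so they aren't counted as zero intensity. Each point on the curve averages the valid pixels at that scattering angle, and a gap simply leaves slightly fewer to average. Your smooth curves are consistent with that working properly. You would only need the mask and geometry files if you reintegrated the images yourselves.

For the radius comparison, use the curves with each formulation's matching buffer subtracted, and fit both with the same long-cylinder model over the same q range. SasView works well for this. Fix the length well above the size the measurement can resolve, and fit the radius, scale and background, adding radius polydispersity if needed. Leave out any lowest-q region affected by bundling or interactions between fibers. If a plain cylinder fits poorly, try a core-shell model for peptide amphiphiles or an elliptical cross-section for ribbons.

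A useful cross-check is to plot ln(qI) against q². The slope of the linear region is −Rc²/2, where Rc is the cross-sectional radius of gyration. Keep qRc below about 1, and multiply Rc by √2 to get the radius of a uniform solid cylinder.

Before fitting, overlay the two curves on log-log axes. If the first minimum or shoulder sits at lower q for one formulation, its fibers are probably thicker. Judge a small difference against replicate preparations, since fitting errors alone usually understate the uncertainty.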